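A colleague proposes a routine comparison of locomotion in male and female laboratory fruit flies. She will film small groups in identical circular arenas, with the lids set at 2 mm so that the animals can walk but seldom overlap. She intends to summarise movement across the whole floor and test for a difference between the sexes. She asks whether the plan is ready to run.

Raise the lids to 3 mm for both sexes. In young, mated w1118 flies, 2 mm alters locomotion relative to 3 mm, and females shift about one and a half times as far as males when judged against normal variation. Identical arenas can thus change the gap being measured, and other strains should not be presumed immune.

Handle overlaps by filming single-sex groups and taking one average per video, which identity swaps leave largely intact. Whole-floor summaries can obscure changes in males, so report edge and centre separately. With those revisions, go ahead.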